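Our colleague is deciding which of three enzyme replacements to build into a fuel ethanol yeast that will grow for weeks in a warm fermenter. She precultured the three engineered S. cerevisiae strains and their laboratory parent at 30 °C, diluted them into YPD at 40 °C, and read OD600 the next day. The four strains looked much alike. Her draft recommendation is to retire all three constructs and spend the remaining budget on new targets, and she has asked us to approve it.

The budget decision should wait, because this assay could discard a useful construct. A benefit to growth in the heat can be undetectable for the first day or two after cells leave 30 °C. One plausible, untested reason is that all the strains begin with enzymes and lipids made in the cool preculture. That inheritance falls to about 1/2^n per cell after n doublings. Leaving saturated flasks in the shaker adds few doublings, so she needs repeated transfers.

We recommend the following work.

1. Confirm that the parent is impaired but still grows at 40 °C, and hold that temperature within 0.5 °C. Going hotter can erase a real benefit.
2. Preculture five colonies per strain in YPD at 30 °C, keeping each as a separate lineage.
3. Start each in 20 mL of YPD at OD600 0.1, shaking at 200 rpm at 40 °C. Run a matching series at 30 °C to learn whether any gain is specific to heat.
4. Every 24 hours, record OD600 and restart at 0.1 in fresh medium. The transfer volume is 0.1 × 20 mL / measured OD600.
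5. Complete seven passages even if the first two show nothing. Plot them all, and extend the series if densities are still drifting. The delay is not well established across constructs, so these trends, rather than p values, must decide when growth is stable.
6. Average each lineage over a stable window specified beforehand, such as the last three passages, since successive passages are not independent. Compare each construct's five means with the parent's using a two-sided Welch's t-test.

She should advance constructs whose lead persists across passages and lineages. A sudden jump in one lineage may be a mutation and calls for a repeat with independent transformants. Constructs that still show no advantage after growth settles are reasonable ones to retire.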